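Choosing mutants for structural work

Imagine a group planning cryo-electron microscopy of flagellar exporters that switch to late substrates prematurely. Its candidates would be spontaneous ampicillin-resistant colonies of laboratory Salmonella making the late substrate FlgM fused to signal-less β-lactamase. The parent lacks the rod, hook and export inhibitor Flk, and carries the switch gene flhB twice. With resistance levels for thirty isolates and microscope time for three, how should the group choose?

Delete the export-pore gene fliP in a copy of each candidate, and shortlist only those that lose resistance. In this Salmonella background, selection produces both flagellar pore mutants and secY mutants, which very likely divert the fusion through the general Sec pathway. Choosing by resistance alone therefore risks spending months imaging an unaltered exporter. Put aside the isolates that stay resistant, then map and sequence the remainder, including fliP, fliQ and fliR. Give the microscope time to three original isolates with distinct, identified changes in the exporter.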